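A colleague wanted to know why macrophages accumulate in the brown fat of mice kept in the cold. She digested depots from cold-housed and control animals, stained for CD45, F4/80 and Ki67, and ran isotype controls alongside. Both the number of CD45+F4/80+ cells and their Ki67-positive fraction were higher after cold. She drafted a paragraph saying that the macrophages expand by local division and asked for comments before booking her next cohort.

The draft assumes that the accumulating cells and the dividing cells are the same. However, F4/80 also marks monocyte-derived dendritic cells, which expand in cold brown fat. Proliferation transcripts there lie mainly in these and in type 1 dendritic cells, while the accumulating macrophages show little sign of cycling. Her isotype controls cannot catch this because the staining is real. Monocyte fate mapping alone would also miss it, since monocytes produce both cell types.

She should use the next cohort to establish which cells are cycling.

1. Exclude eosinophils and monocytes, then define macrophages by CD64 and MerTK together. Identify dendritic cells among the remainder by CD11c and MHCII, adding CD11b and CD209a for the monocyte-derived subset. MHCII alone will not do, as resident macrophages also carry it.

2. If single-cell data are available, overlay Adgre1, which encodes F4/80, with Birc5, Top2a and Mki67. Compare monocyte-derived dendritic cells (Cd209a, Itgam), type 1 dendritic cells (high Irf8), resident macrophages (Folr2, Mrc1) and lipid-handling macrophages (Trem2, Gpnmb).

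3. In each condition, record every subset's count per depot, share of the gate (w) and cycling fraction (p). The pooled fraction is P = Σ(w × p), and a subset supplies w × p / P of the cycling cells.

4. Back-gate the cycling cells onto the identity markers, and confirm with a two-hour EdU pulse around days three to four. Claim macrophage proliferation only if labelling rises with dendritic cells excluded.

For now, both her counts and her Ki67 result should be labelled "F4/80+ myeloid cells". She should name dendritic cells as likely contributors and drop division as the explanation for macrophage expansion. The attribution rests on transcripts from one depot at one time point, without flow confirmation. Recruitment is the likelier source of the macrophages, but it has not been traced, and some division remains possible.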